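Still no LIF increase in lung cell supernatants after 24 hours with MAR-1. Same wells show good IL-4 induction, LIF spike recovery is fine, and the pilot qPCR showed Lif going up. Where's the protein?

Most likely it came and went before you harvested. In lung cultures given MAR-1, LIF can be up at 3 hours and back at control levels by 24, while IL-4 stays high. Collect at 3 hours, when background is also lower. Timing may differ in your prep, so compare separate MAR-1 and isotype wells at 2, 3, 8 and 24 hours and keep the pellets.

One possible reason is uptake, since lung fibroblasts and endothelium express LIF receptor and can internalize LIF. Spike recovery in harvested supernatant won't reveal that, because the cells are already gone.

If early samples are flat too, add about 100 to 200 pg/mL mouse LIF to live lung cultures and to cell-free medium, with unspiked controls, and measure what's left at 0, 4 and 24 hours. Include cell-free conditioned medium too. Loss only with cells points to uptake or binding, while loss in conditioned medium suggests proteolysis or masking.

If the spike disappears, remove the consumers with CD45 beads, or enrich basophils with CD49b beads, then stimulate in 100 µL and harvest at 3 hours. If you need the whole mixture, try a blocking antibody against mouse LIFR, starting around 10 µg/mL 30 minutes before MAR-1, and confirm that it rescues the spike. Avoid neutralizing anti-LIF or soluble receptor, which can hide LIF from your ELISA.

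If the spike survives, the next possibility is that basophils make too little to show above stromal background or the detection limit. A large qPCR fold change can still mean very little transcript, so look at the raw Ct values. Enrichment helps here as well. Less likely, the message isn't translated or the protein isn't released. LIF rising in lysates of enriched cells but not in their medium would point to retention.

If it stays undetectable, put the enriched cells' supernatant on LIF-responsive cells for 15 minutes and read phospho-STAT3 with and without neutralizing anti-LIF. Only the blockable part counts, because basophil IL-6 and oncostatin M can also activate STAT3.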